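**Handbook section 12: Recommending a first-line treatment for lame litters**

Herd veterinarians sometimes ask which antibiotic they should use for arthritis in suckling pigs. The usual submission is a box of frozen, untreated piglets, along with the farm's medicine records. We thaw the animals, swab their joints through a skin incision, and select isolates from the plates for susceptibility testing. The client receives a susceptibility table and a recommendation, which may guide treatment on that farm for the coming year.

Joint swabs from thawed piglets often carry skin bacteria despite flaming, so the recommendation could target the wrong organism.

1. Apply 70% alcohol to cleaned skin, because heat alone can miss sheltered bacteria.
2. Let it dry and remove flammables to prevent fire, then flame for 2–4 seconds.
3. Open and swab a healthy-looking joint first, since appreciable background growth persists.
4. Test pathogens growing abundantly and purely from diseased joints but seldom from controls, as these are the likeliest causes.
5. Log each batch's mixed-culture rate, because this preparation is only lightly validated.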